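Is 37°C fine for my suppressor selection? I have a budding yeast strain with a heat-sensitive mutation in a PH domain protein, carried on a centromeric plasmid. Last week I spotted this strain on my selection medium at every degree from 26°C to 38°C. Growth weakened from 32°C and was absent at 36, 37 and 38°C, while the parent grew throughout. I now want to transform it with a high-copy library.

Yes, use 37°C. That choice causes trouble when a mutant recovers with extra heat, as some boi1 alleles do between 35°C and 37°C, possibly through increased PI(4,5)P2. Such mutants need a lower selection temperature. Your spots already exclude this, because the same strain on the same medium declines steadily and fails on both sides of 37°C. Transform, allow recovery at 26°C, and shift the plates to 37°C alongside an empty-vector control. Then recover plasmids from the colonies that grow and retransform to confirm rescue.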